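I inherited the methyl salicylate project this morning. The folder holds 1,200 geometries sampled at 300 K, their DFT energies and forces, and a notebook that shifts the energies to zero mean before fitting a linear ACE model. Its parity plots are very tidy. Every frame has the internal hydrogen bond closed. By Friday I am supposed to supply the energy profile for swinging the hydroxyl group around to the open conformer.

My parity plots only describe the closed conformer, and most of the requested path lies elsewhere. What does the model assume out there?

Its interaction terms go to zero when atoms separate, leaving the one-body terms. With the mean as my zero, I am claiming that loose atoms are as stable as the molecule. The same coefficients govern all geometries, so this claim can distort a simple rotation too. I could get a downhill slope where the barrier belongs.

I will calculate isolated doublet hydrogen, triplet carbon and triplet oxygen with the original functional and basis. Those energies become my fixed one-body terms. My target is then E_total − N_H E0(H) − N_C E0(C) − N_O E0(O), with each N an atom count, and it should come to several negative eV per atom. I will fit it together with the forces, deleting the centering line and switching off the intercept, since either would undo the change.

Slightly worse parity plots are acceptable. The evidence for this choice is narrow and the barrier height could still be off, so I will run DFT along the opening path before Friday.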